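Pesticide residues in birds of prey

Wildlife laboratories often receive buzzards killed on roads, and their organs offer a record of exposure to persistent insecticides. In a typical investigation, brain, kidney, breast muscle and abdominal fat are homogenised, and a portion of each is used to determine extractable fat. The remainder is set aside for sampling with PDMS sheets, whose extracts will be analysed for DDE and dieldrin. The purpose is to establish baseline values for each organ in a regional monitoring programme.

The customary calculation treats everything extracted from a sheet as having been dissolved in the polymer, yet some of it arrived in lipid that soaked into the sheet. A gain of just 1% in weight inflates the result by nearly a quarter.

A standard allowance does not solve the problem, since uptake can vary twofold or more between organs. Nor does an allowance proportional to extractable fat. As a rough guide from marine mammals, brain adds around 0.3% to a sheet's weight, half as much as the less fatty kidney. Membrane lipids may enter silicone less readily than storage fats, but this explanation is untested. The guide itself has limited support, so uptake in birds has to be measured afresh, sheet by sheet.

Begin with solvent-cleaned, dry sheets in two thicknesses within the range 125–350 µm. Weigh them individually on a microbalance, and allot enough tissue to hold pesticide depletion under 5%. Prepare replicates, along with blanks that undergo the same handling without tissue.

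Keep the jars at 4 °C. Start with two to three undisturbed days for oily fat. For lean organs, allow seven to nine days and shift the sheets to a fresh position eight to ten times a day.

Next comes the essential measurement. Before extraction, wipe each sheet, rinse it briefly in water, dry it and reweigh it. Divide the increase by its starting mass, m, to obtain its own fractional gain, f.

After analysis, subtract the blank to obtain the pesticide amount A, and apply C = A/[m(1 + Kf)]. Here C is the polymer concentration and K is the lipid/PDMS partition coefficient. A compound-specific K is best, although 23 will serve approximately. Multiply C by K for a lipid-based baseline.

Accept equilibrium only if thick and thin sheets yield matching corrected values. Inspect blanks and replicates for weighing noise, remembering that added mass only approximates lipid. Report each bird's organs side by side, both before and after adjustment.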